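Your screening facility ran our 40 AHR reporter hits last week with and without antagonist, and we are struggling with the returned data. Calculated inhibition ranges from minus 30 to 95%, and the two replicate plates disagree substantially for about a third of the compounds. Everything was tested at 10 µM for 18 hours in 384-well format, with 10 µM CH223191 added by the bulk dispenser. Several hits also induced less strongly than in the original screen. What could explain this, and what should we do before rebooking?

The plate disagreement points first to a dispensing or plate problem, so please don't discard any hits yet. These are the causes I would consider, in order.

1. Antagonist delivery may have been uneven through poor priming, blocked channels or precipitation. Ask us for raw plate maps and dispensing records, then look for stripes, edge effects and control failures. A dye run will check delivery.

2. Weaker induction may reflect degraded or precipitated stocks, cell condition or extra DMSO. A weak reference agonist implicates the assay, while isolated losses suggest the compounds. Use fresh stocks and match DMSO throughout.

3. Small induction windows inflate percentage errors, so minus 30% may be noise. Compare raw signals, and calculate inhibition only for clearly induced wells.

4. Reproducibly poor inhibition may be real, because CH223191 is ligand-selective and 10 µM agonist can outcompete it. Toxicity or luciferase stabilisation can also mislead.

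Before rebooking, pilot about eight hits spanning these behaviours at 0.1, 1 and 10 µM in triplicate. Pretreat for an hour with vehicle, CH223191 or 1 µM GNF351, a broader antagonist. Include a reference agonist, antagonist-only wells and viability, and compare six with 18 hours.

Run all 40 once replicates agree and Z-prime reaches about 0.5. For hits resisting both antagonists, measure CYP1A1 mRNA in parental and AHR-knockout cells.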